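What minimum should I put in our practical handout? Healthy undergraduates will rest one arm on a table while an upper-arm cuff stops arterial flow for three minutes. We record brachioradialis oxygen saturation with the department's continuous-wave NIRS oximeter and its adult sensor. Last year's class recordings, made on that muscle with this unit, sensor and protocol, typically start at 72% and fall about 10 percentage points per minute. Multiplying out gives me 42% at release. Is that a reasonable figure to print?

Your rate comes from the very oximeter and sensor that the students will use, on the same muscle in similar people. That makes it the right starting point, and your calculation stands.

Borrowed rates cause trouble when they cross between instruments, because reported saturation depends on the tissue volume sampled and on the algorithm. A slope from a clinical continuous-wave monitor can be two or three times what a time-domain system displays, and one calculated from muscle oxygen consumption can miss in the same way. You are predicting a device's readings from its own earlier readings, so there is nothing to adjust.

Go ahead as follows.

1. Estimate the minimum as baseline minus rate times duration: 72 − 10 × 3 = 42%. Print it as "roughly 40 to 45%, with individual variation", and explain that it assumes the early slope continues. A trace that flattens will end higher.

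2. Keep last year's sensor position and have students rest the hand completely. Record the fat thickness over the muscle, since overlying tissue contributes to the signal.

3. Record a stable baseline, inflate the cuff according to your protocol, and confirm that the finger pulse disappears. This checks the occlusion independently of the saturation trace.

4. Fit a straight line to the first minute to obtain each student's desaturation rate. Students can then predict their own minimum and compare it with the reading at three minutes.

5. Release the cuff and fit reoxygenation from release until the trace crosses baseline. Continue recording through the overshoot.

6. Look up the monitor's reporting range and flag any trace that sits flat at either limit, because clipping distorts the minimum or the overshoot area.

Put the oximeter model and sensor beside the expected value in the handout, so that whoever inherits the practical knows which equipment it describes.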